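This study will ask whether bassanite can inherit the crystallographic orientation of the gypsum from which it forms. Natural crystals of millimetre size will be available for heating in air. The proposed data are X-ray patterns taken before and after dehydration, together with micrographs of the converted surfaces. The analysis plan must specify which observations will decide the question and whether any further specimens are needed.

A bulk X-ray pattern sums all the illuminated domains, while a surface micrograph records only external shapes. Millimetre gypsum can develop aligned surface needles and still yield bassanite that is unoriented in bulk. These data could therefore either exaggerate alignment or conceal inheritance.

The primary analysis will use gypsum ground to micrometre grains before heating for 1 hour at 130 °C. In one pure natural gypsum, this preparation gives locally single-crystal bassanite, and we will check for that in ours.

We will collect electron diffraction from regions about 400 nm across in several grains, capping exposure at about 3,400 electrons/Å² at 200 kV because longer irradiation transforms bassanite. Patterns will be excluded if calcium oxide rings appear or if the weak odd-l h0l spots are absent along [010].

Conclusions will be restricted to small grains, since grinding may alter the mechanism. No orientation relationship will be claimed unless the same grain is indexed on both sides of the conversion. Accepted single-crystal patterns will count as support for inheritance, and the bulk patterns will be reported as average texture.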